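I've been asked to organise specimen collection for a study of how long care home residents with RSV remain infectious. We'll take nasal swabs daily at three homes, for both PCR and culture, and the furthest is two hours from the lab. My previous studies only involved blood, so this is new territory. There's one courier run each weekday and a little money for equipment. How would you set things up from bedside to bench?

I'd build everything around keeping the virus alive, because a mishandled swab looks just like a resident who is no longer infectious. RSV loses infectivity with heat, delay and freezing, but many clinical isolates also survive less well at 4°C than at 20°C. Some become unculturable after a day in the fridge, as their fusion protein loses its working shape. My default would be transport at a controlled 20°C and same-day inoculation. Strains vary and swabs may behave differently from cultured virus, so confirm this with the pilot below.

Swab each morning before the courier comes, using a flocked mid-turbinate swab and a consistent technique. Put it straight into 3 mL of universal transport medium, checking that it supports culture, as some PCR media inactivate virus. Supply prelabelled kits, train a few staff per home in swabbing and protective equipment, and record collection time and symptom onset.

Spend the money on validated insulated boxes for each home, 20°C phase-change packs and temperature loggers. Hold samples in these, away from radiators, and ship them triple packed as UN3373. Tell staff not to refrigerate them out of habit. Make sure nobody uses a domestic freezer, since minus 20°C is particularly damaging.

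At the lab, vortex and split each sample in a safety cabinet. Inoculate about 200 µL per well onto subconfluent HEp-2 cells that day, take an aliquot for PCR with a human sampling control, and snap-freeze two reserves for storage at minus 80°C. Culture for seven to ten days and confirm by immunostaining.

Weekends are the weak point, as Saturday's swab waits over 48 hours. Before recruiting, test several fresh positives or low-titre spiked samples after 0, 24, 48 and 72 hours at both 4°C and 20°C. Spike with recent isolates, since laboratory strains generally tolerate cold. If recovery holds across samples at either temperature, use that until Monday. If it drops at both, pay for a weekend run with lab cover, or validate freezing on dry ice in a sucrose-containing medium. Record time to inoculation regardless, so you can account for it in the analysis.

Agree a stopping rule now, such as at least 14 days and two consecutive negative PCRs, since culture results arrive too late to guide you. Arrange consent before the season too, including for residents who lack capacity, or you'll miss the earliest days. Finally, do a dummy run from the furthest home.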